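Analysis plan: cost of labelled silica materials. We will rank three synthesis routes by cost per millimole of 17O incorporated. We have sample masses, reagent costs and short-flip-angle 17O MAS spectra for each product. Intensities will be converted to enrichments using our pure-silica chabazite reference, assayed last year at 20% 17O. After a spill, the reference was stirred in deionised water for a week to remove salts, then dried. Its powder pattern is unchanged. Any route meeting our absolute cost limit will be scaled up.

We will recalibrate the washed reference against a never-wetted standard before calculating costs. Even hydrophobic zeolites without detectable silanols exchange oxygen with liquid water, while diffraction and 29Si spectra may barely change. A week of stirring could remove nearly half of chabazite's label, although that estimate is inferred from uptake. The old assay would then almost double every enrichment, preserving the ranking but making all routes look too cheap. We will multiply 20% by the measured fraction of intensity retained per milligram and use that corrected value throughout.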